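Dear student,

A vision researcher would naturally assume that whoever benefits most when a distractor appears in its usual place has learned best to ignore it. Yet easily distracted people have more distraction to overcome, so they score higher without being better learners.

Likewise, calcium imaging estimates of how strongly activity spreads through a brain can fall when few neurons are recorded. A well-sampled animal then seems to have livelier circuits. Both scores partly measure something nobody asked about. Now take your proposal.

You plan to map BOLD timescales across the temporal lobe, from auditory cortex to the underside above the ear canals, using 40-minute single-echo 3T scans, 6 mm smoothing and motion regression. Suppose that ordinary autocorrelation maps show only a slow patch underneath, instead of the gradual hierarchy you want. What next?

Your locations differ in recording quality, and whatever feeds a score can create its peaks. Temporal signal-to-noise ratio (tSNR), which drops near air-filled bone, is your equivalent of distractibility or neuron count. In ventromedial prefrontal cortex, low tSNR can accompany longer autocorrelation, probably because the noise is slow. Labs disagree even there, so I only suspect that your patch is mimicking prolonged neural integration.

To check, divide each voxel's mean, taken before denoising, by its temporal standard deviation, and plot decay time against that ratio. Regress it out, do the same separately in an independent acquisition, and correlate the residual maps. Pursue the patch if it remains in both, remembering that anatomical artifacts can also repeat.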